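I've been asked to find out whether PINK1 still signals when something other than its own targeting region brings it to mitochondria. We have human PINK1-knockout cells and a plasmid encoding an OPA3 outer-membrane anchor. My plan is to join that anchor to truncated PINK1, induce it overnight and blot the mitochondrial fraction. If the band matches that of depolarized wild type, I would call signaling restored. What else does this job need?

It needs an activity readout, because my band only measures delivery. In Flp-In T-REx HEK293 cells, OPA3-anchored PINK1 accumulates without detectably phosphorylating ubiquitin or Parkin, even after depolarization. Results differ between labs, and some see Parkin recruitment, so I need to check it in our cells.

My main construct should be HSP60 residues 1–27 joined to PINK1 111–581, which gives roughly wild-type phosphorylation once cells are depolarized. I mustn't trim further, since fusions starting after Ile111 express normally but don't activate.

I'll run both fusions beside wild type and kinase-inactive D384A, with and without 10 µM CCCP for 3 hours. Then I'll isolate mitochondria cold, with phosphatase and protease inhibitors and 200 mM chloroacetamide, and blot separately for PINK1, phospho-Ser228 PINK1 and phospho-Ser65 ubiquitin.

The ubiquitin blot decides. The anchored version counts as active if it still signals when titrated to depolarized wild-type levels. If the controls work and it is abundant but silent, as I expect, I'll answer the question with the HSP60 fusion. I'll order those primers today.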